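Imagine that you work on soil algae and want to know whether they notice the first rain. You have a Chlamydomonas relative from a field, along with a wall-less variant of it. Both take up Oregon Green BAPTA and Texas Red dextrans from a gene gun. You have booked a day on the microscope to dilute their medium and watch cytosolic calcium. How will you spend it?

Put the walled cells on the microscope first. I know the naked ones are tempting, because you picture more swelling, more stretch and more open channels. But in laboratory Chlamydomonas, the wall seems to make little difference to water entry, and contractile vacuoles manage the volume. There you can expect half to two-thirds of walled cells to spike on dilution, and wall-deficient ones to stay quiet. With salt, the order can flip, so neither is simply the sensitive strain.

Perhaps contacts between wall and membrane do the sensing. We don't know, the evidence is slim, and yours is another species, so try your variant afterwards under identical conditions.

Next, make it a downpour. Go straight from buffer to deionized water with 50 micromolar calcium chloride. Then look for something small. Divide green by red, and count anything more than three percent above baseline for two frames running. A ten percent cutoff would discard most real spikes. Check yours against unshocked cells.

If the variant stays flat, try 120 millimolar sodium chloride to see whether its dye is reporting.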